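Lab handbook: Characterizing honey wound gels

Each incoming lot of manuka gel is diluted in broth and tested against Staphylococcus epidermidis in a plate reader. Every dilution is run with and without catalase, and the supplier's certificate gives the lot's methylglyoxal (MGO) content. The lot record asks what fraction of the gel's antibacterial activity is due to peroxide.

The usual approach counts everything catalase removes as peroxide, but catalase can also weaken MGO inhibition.

1. Run MGO-matched artificial gel with and without catalase, because evidence is too thin for a standard correction.
2. Measure growth delays over 24 hours against corresponding broth controls, because delayed cultures usually reach normal density.
3. Subtract the artificial gel's catalase rescue, in hours, from the real gel's, since that much may involve MGO.
4. Divide both adjusted and unadjusted rescues by the real gel's enzyme-free delay. Report this range, because the adjustment is unvalidated.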